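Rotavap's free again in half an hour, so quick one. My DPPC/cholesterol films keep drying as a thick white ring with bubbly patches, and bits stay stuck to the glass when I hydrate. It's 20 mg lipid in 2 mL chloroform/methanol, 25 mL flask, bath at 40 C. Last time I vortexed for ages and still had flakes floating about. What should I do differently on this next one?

Use a 100 mL round-bottom flask and hydrate at 55 to 60 C. Your film is probably too thick, and if you're also hydrating at 40 C, that's just below DPPC's transition.

Dissolve the lipid until clear in 3 to 4 mL of chloroform with as little methanol as possible, since methanol lingers and leaves patchy deposits. Set the bath to 45 C, rotate fast, and lower the pressure gradually from about 500 mbar so it never boils, as boiling is the likely source of those bubbles. Once it looks dry, give it at least two hours under high vacuum. An even haze is fine, but if you get a thick ring, redissolve it and go again. If there's no bigger flask, dry it in 5 mg portions.

Add prewarmed buffer and rotate in the hot bath without vacuum for 30 to 60 minutes, vortexing briefly now and then so it stays warm. A few clean glass beads help lift the film. You want a uniformly milky suspension and clean glass.

Any stubborn flakes should yield to a few minutes of warm bath sonication or five freeze-thaw cycles in a cryovial. Put your buffer on to warm now, and check the flask is completely dry.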